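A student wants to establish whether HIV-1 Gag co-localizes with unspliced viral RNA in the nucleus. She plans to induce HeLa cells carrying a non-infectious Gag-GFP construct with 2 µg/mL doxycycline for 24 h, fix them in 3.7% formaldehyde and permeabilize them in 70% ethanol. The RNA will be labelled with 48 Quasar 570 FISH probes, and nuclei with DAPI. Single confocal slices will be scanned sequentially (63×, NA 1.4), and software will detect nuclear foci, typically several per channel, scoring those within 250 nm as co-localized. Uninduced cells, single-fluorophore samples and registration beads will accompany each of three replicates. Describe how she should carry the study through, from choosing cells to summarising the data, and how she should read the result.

Chance proximity depends on how crowded the nucleus is. A 250 nm radius covers about 0.2 µm², against a nuclear section of roughly 150 µm². With five RNA foci, about 0.7% of Gag foci would match randomly, or a few percent if both occupy restricted territory. Substantial chance overlap would require tens to hundreds of foci.

Depth matters too, since a slice is roughly 0.7 µm thick. Sections through the nuclear middle, excluding the rim and envelope folds, keep bright cytoplasmic signal from intruding.

She should select intact, unsaturated, expressing cells without viewing overlap, using probes against sequence removed by splicing. Uninduced cells set detection thresholds, single-fluorophore samples check bleed-through, and beads correct registration to well below 250 nm. With settings fixed, she should mask nuclei by DAPI, locate foci and measure nearest-neighbour distances. She should then report foci counts and the matched fraction in both directions, per cell and per replicate, alongside positions randomized within each nucleus.

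The plan is sound. Reproducible overlap well above the roughly 1% chance level, such as 10% or more, establishes nuclear co-localization at optical resolution, though not direct binding or selectivity over other RNAs. Chance-level overlap means no detectable association among these foci.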